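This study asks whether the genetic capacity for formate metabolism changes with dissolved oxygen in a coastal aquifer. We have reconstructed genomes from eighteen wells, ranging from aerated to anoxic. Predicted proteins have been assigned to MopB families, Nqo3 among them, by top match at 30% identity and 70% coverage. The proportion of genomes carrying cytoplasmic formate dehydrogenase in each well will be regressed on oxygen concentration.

Before fitting the model, we will verify the metal ligand in every candidate, whatever its score. Top-match assignment can label cofactor-less Nqo3/NuoG as formate dehydrogenase even when both are references. Because this complex I subunit is common in aerobes, the error could create or conceal an oxygen trend.

Full genes will be recovered by nucleotide-level searching and translated with selenocysteine preserved. They will be aligned with characterized catalytic and cofactor-less proteins, and a solved structure will identify the metal-ligand position, as distinct from the iron-sulfur cysteines. Retention requires cysteine or selenocysteine at that position. Clear absences will be excluded, while partial or ambiguous sequences will be classed as unresolved. Phylogeny and gene context will corroborate the decisions, and references will be broadened if complex I repeatedly appears without NuoG.

Each well's response will be genomes with a retained sequence divided by genomes surveyed. We will fit the regression with and without unresolved candidates and report the excluded fraction per well. Conclusions will concern genetic potential, since the ligand establishes neither substrate nor reaction direction.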